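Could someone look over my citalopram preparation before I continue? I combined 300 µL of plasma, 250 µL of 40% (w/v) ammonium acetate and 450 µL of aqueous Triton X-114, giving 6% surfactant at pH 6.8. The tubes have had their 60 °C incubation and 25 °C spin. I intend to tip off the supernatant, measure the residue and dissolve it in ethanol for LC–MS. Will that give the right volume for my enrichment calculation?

Yes, your plan is sound. Tipping off the supernatant falls short when the final ammonium acetate concentration is around 20–30%, because aqueous liquid can remain below the surfactant and need syringing out. Your stock was diluted fourfold, to 10%, which under your conditions gives just two layers with the extract underneath.

Go ahead and pour, retaining the thick bottom phase, and measure it before adding ethanol. Divide 300 µL by that volume for theoretical enrichment relative to plasma, then divide by your ethanol dilution factor for the injected solution.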